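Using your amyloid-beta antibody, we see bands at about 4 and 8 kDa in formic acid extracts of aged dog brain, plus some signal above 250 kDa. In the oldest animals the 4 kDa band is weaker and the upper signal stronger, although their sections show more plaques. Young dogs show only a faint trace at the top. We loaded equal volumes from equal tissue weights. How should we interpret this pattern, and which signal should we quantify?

The likeliest explanation is that the oldest dogs have more amyloid-beta, but less of it runs as monomer. The 4 and 8 kDa bands fit monomer and dimer, and the upper signal fits aggregates that survived extraction or re-formed afterward. I wouldn't use any one band as total burden, since monomer would undercount it and large aggregates transfer unevenly.

First, re-extract an old sample with more formic acid per milligram, sonicate and clarify it. Dry it, dissolve in sample buffer with 8 M urea, and promptly run a dilution series without boiling. A shift toward 4 kDa indicates incomplete disassembly or reaggregation. Persistent upper signal suggests cross-linked amyloid-beta or cross-reactivity with other age-related material, so check it with a secondary-only blot and an antibody to another epitope.

Check the epitope on the datasheet too. Older deposits can contain N-terminally truncated or modified peptide that N-terminal antibodies miss, making a mid-region antibody such as 4G8 a useful comparison.

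For quantification, use amyloid-beta 40 and 42 ELISAs on extracts neutralized about 1:20 in 1 M Tris base, expressed per gram of tissue. Check spike recovery and dilution linearity, and compare with plaque area, because ELISAs can also miss aggregates. If you only have blots, report all three signals separately with a synthetic peptide standard on each gel, treating the upper one as semiquantitative.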